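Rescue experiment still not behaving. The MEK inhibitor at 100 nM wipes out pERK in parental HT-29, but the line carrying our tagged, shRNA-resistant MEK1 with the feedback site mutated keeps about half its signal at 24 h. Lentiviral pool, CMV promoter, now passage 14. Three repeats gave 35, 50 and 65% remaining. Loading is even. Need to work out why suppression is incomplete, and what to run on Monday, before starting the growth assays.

My best bet is MEK1 overexpression. CMV can drive it well above endogenous levels, so the same fractional inhibition leaves enough active MEK to sustain pERK. A pool drifting with passage could also explain the 35 to 65% spread. I can't credit the mutation until I've compared it with tagged wild-type MEK1 at matched expression.

Next is rebound. ERK inhibition relieves feedback on EGFR and RAF in HT-29, and extra MEK could amplify the recovery by 24 h. Third is a real effect of the mutation, since losing negative feedback could leave MEK more phosphorylated and less sensitive to some allosteric inhibitors.

On Monday I'll treat parental and mutant cells, plus the wild-type rescue and an early-passage pool if available, with 100 nM for 0, 1, 6 and 24 h. Alongside, I'll run 1, 10, 100 and 1,000 nM for 1 h. I'll seed beforehand at equal density, keep knockdown conditions identical between rescue lines, and blot pERK, total ERK, pMEK and total MEK1, normalizing to each line's own DMSO control. The quickest check is total MEK1 on leftover lysates, which shows both overexpression and knockdown if the tag separates the bands.

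If pERK persists at 1 h and MEK1 is in large excess, expression is the lead suspect, especially if the wild-type rescue does the same. I'd then rederive both lines at an MOI below 0.3 with a weaker promoter such as PGK, or use a titratable doxycycline vector. If pERK disappears and returns, it's rebound, and I'd test whether 1 µM erlotinib blocks it, with a fresh MEK inhibitor dose in parallel to exclude drug loss. If only the mutant resists at matched expression, that's a phenotype worth following.

The growth assays can wait for matched, early-passage lines. If rederiving is too slow, I'll pick low-expressing clones from the pools and use two or three per construct, with full dose responses.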